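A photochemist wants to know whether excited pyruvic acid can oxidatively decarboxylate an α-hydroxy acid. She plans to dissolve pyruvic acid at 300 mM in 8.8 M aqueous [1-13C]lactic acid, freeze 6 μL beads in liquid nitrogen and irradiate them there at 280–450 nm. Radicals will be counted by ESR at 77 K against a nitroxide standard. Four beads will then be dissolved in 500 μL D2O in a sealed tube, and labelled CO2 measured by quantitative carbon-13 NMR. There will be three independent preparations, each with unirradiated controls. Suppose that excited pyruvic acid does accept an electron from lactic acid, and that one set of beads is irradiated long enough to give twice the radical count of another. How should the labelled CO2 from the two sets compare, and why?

Electron transfer, with proton transfer, reduces excited pyruvic acid to a ketyl radical. The oxidized lactic acid loses its labelled carboxyl group as CO2, leaving a 1-hydroxyethyl radical. Each event thus gives one labelled CO2 and two radicals. Recombination would erase radicals while leaving CO2, but the glass at 77 K largely prevents diffusion, so the count should track the reaction while it is still rising steadily. Thawing destroys the radicals, whereas the CO2 remains in the sealed tube, with the same fraction dissolved in identically handled samples. The set with twice the radicals should therefore give about twice the labelled CO2, after subtraction of the unirradiated controls.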